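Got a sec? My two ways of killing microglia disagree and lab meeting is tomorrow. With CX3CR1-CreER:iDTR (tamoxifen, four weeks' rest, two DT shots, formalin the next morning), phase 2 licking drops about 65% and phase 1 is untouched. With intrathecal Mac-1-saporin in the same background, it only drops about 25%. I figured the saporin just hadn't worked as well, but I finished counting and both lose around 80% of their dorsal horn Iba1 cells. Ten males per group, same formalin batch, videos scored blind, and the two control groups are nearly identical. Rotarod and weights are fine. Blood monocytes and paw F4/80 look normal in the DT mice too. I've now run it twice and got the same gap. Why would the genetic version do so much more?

My best bet is that DT also removes dorsal root ganglion macrophages, which are still missing the next morning. Systemic DT reaches the ganglia and the whole CNS, while lumbar saporin acts mostly locally, so matching dorsal horn counts does not make them equivalent lesions. With blind scoring and a repeat, I would treat the gap as real.

1. Ganglion macrophages can promote pain and remain DT-sensitive after four weeks, which normal blood and paw counts would miss. Losing macrophages can also spare phase 1. Count Iba1 cells in L3 to L5 ganglia and sciatic nerve after both treatments. Then give formalin three days after the last DT shot, when ganglion numbers should have recovered but spinal microglia are still largely absent. Confirm that narrow window by staining. Suppression falling towards 25% would support this explanation, although its share of the gap is uncertain and new macrophages may not function normally.
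2. Brain microglia come next, because phase 2 licking depends on brainstem and forebrain circuits as well as the cord. Stain medulla, periaqueductal grey and cingulate cortex from both groups. The direct test is to add intracerebroventricular saporin to the intrathecal dose and see whether suppression approaches 65%.
3. The two treatments may provoke different reactions to cell death. Your DT mice are tested during acute, widespread killing, and cytokines can suppress licking despite normal weights and rotarod. Conversely, local inflammation from saporin could offset its benefit. Compare GFAP and cytokines, check spontaneous activity in your videos, and match the interval between depletion and testing. If your saporin controls had only vehicle, add unconjugated saporin.

The quickest discriminator is Iba1 and GFAP on ganglia, brain and cord from both cohorts, if you kept the tissue. While there, check that saporin depletion covers the medial superficial horn throughout L3 to L5, since an average can hide survivors in the paw's territory. If histology leaves it open, PLX5622 offers widespread depletion with much less inflammation, although it also affects macrophages.

For tomorrow, say that both methods reduce phase 2, consistent with a modest spinal contribution, and that the extra DT effect may reflect ganglion macrophage loss and cannot yet be assigned to spinal microglia.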